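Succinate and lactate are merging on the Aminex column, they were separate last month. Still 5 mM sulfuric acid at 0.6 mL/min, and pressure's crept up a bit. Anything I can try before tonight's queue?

Swap the guard cartridge first, as fouling is the likeliest cause of lost resolution with rising pressure. To confirm it, inject a clean standard with the guard removed. If separation returns, fit a new cation H guard and carry on.

If it doesn't, compare that trace with last month's.

- If retention has shifted but the peaks are still sharp, check that the oven really reaches its setpoint, since a cooler column also raises pressure. Make fresh 5 mM acid and allow 30 to 60 minutes to equilibrate.
- If all the peaks are broad or tailing, remake the fittings, then suspect a dirty column inlet. Reverse the column, disconnect the detector and flush with eluent at 0.1 to 0.2 mL/min and about 65 °C for a few hours.
- If peaks remain split or fronting, the bed may have a void, which usually means a new column.

For partial overlap tonight, halve the injection volume, try 0.4 mL/min with a run 1.5 times as long, and test a temperature 10 °C either side of usual, staying at or below 65 °C. Recalibrate at the final settings.

If the standard still merges, freeze the filtered samples and regenerate overnight with 25 mM sulfuric acid at 0.2 mL/min and 65 °C. Keep methanol away from this column. An enzymatic lactate assay can cover urgent samples.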